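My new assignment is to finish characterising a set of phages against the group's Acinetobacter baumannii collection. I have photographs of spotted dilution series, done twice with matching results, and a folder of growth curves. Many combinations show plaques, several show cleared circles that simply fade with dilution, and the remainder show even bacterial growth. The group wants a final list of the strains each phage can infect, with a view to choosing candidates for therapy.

The circles that fade without breaking into plaques are what catch my eye. They could reflect killing with or without replication. The untouched lawns are no safer to interpret, because in this species a phage can fail on agar and multiply in broth. Capsule differences might explain that, though the cause is unproven. Matching repeats only reproduce the same blind spot, and an ordinary growth curve can hide phage production too.

I can accept the plaquing combinations. For the rest, I must see whether the phage outlasts dilution in liquid.

My first and most important job is finding, for each phage, a strain that gives countable plaques. Otherwise I could make plenty of progeny and never see them. I won't assume the propagation strain works as this indicator, and I'll try capsule-deficient mutants if necessary.

Then I'll put overnight culture at 1:100 into 6 ml LB, add around 10^4 PFU/ml, and shake triplicates at 37°C. They will run for three days, going 1:100 into new broth each day. I need a known host to prove the setup works, a cell-free tube to track leftover input, and phage-free cultures in case resident prophages or inhibitors affect the indicator. Ahead of each transfer and on the last day, I'll filter a sample and titre it on the indicator.

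Input alone can leave no more than P0/100^k, with P0 the initial titre and k the number of transfers. That is about 1 PFU/ml after two, and one plaque in a 5 µl drop represents 200 PFU/ml. Sustained counts well above carryover, with clean controls, earn "replicates in liquid". Loss of a phage that thrives on its known host earns "no infection detected". These calls get their own column beside the lawn scores. A rise that comes late or in one tube could be a mutant, so I'd redo it from the original stock.

Replication alone won't make a therapy candidate. For suppression, I'll compare OD600 with and without phage at a multiplicity of 1, check for aggregates, and use only the ten hours or so before clumping.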